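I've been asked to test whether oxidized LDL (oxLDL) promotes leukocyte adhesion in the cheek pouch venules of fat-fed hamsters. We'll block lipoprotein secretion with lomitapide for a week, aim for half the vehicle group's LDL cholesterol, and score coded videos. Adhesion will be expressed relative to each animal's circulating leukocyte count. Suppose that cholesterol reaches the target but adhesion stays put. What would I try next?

A shift in white cell numbers could mask an effect, but the scoring already allows for that. What bothers me is that I'd be cutting the supply of a starting material and assuming that its product falls in step. The amount of product also depends on how heavily the remaining material is converted, and a living animal needn't keep that fixed.

Here cholesterol reports on the starting material, LDL, while my hypothesis concerns the product. If the remaining particles become more oxidized, I'd overestimate the depletion and might dismiss oxLDL without ever having lowered it.

That can happen in wild-type mice briefly given another secretion blocker, 4-aminopyrazolopyrimidine: half the LDL, nearly twice the oxidation per unit, and about the same total oxLDL. The evidence is slim and the cause unknown, so for hamsters on lomitapide it is only a suspicion.

My next move, then, is to measure oxLDL per mL before touching the dose. I'll draw blood into EDTA and antioxidants and blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and an antibody that detects hamster apoB. Native and oxidized LDL standards go on each membrane. I'll set the required fall from assay precision and the spread among vehicle animals, keeping E06/apoB as a separate figure. If oxLDL per mL hasn't dropped, I'll pilot an antioxidant with and without lomitapide, and return to the venules once the plasma shows a real decrease.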